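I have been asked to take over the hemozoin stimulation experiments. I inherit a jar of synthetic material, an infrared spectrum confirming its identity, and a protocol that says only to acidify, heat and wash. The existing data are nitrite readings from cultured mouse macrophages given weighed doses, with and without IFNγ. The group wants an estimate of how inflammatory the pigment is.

Equal masses of hemozoin can give unequal responses when their crystals differ in size. Aggregates of roughly 0.1 µm crystallites lift IFNγ-induced nitric oxide about threefold, against about twofold for synthetic crystals as large as the parasite's. That is known from just one mouse line, but it matters here because neither my protocol nor my spectrum tells me which I have.

I will therefore book the scanning electron microscope and the diffractometer. I want uniform 0.8–1.0 µm crystals, with Cu Kα (031) and (131) peaks near 0.3° wide at half maximum after allowing for the instrument. Otherwise I will start again, with stirred dissolution, dropwise acid over 20 minutes, and 18 undisturbed hours at 70°C.

Next I will run inherited and verified material together at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. My readout is 24-hour nitrite with both stimuli divided by nitrite with IFNγ alone.

I also need natural pigment on that plate, matched by heme. There are hints that it stimulates more than acid-precipitated preparations, so even a nanocrystalline jar might underestimate it.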